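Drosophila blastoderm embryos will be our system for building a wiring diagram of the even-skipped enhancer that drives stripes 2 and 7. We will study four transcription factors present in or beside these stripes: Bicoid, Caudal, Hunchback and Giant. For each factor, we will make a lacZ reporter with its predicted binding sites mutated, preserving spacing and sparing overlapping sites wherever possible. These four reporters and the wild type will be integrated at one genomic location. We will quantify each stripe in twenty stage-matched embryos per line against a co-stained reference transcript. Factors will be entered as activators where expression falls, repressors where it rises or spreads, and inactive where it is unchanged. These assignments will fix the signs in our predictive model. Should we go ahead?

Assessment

Twenty embryos per line should give enough precision. If normalized stripe intensity varies by 20 percent, the difference between two lines has a standard error near 6 percent, so changes of a fifth or more should show. The shared integration site removes position effects. Accidental damage to neighbouring sites is possible, but preserving spacing and sparing overlaps should keep it secondary to removing a factor's whole set of sites.

The harder question is whether the direction of a change gives a factor's sign. Stripe 2 lies near 40 percent of egg length from the anterior, where Hunchback is abundant and Caudal is fairly low. Stripe 7 lies near 80 percent, where Bicoid, with a decay length of about a fifth of the embryo, has fallen another sevenfold. All these proteins bind within several hundred base pairs, and short-range interactions reach about a hundred, so many sites can influence one another. Hunchback is also capable of both activation and repression, and it represses the stripe 3 and 7 enhancer of this same gene.

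Suppose, then, that Hunchback can repress here too, but nearby Caudal holds it in check. With wild-type output at 100 and unopposed Hunchback repressing fivefold, removing Caudal sites gives 20, while removing Hunchback sites leaves about 100. We would enter Caudal as an activator and Hunchback as inactive, and both entries would misdescribe the mechanism. A true Caudal activator beside an inert Hunchback gives identical numbers, however many embryos we measure. Removing both sets of sites separates the explanations, because expression returns towards 100 if Caudal blocks repression and stays near 20 if it activates directly.

We should build the reporters, but should not fix the signs from single mutants alone. Masked Hunchback repression is a substantial risk, though not a certainty, and it would spoil predictions wherever the factors' proportions change. We should add one reporter lacking both Caudal and Hunchback sites, and assign their roles stripe by stripe from that comparison.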